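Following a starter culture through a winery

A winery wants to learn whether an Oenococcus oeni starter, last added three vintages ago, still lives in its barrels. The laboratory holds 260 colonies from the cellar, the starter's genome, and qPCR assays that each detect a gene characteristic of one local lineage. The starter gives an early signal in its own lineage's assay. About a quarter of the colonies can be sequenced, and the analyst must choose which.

A colony should leave the candidate list only when it has been shown to belong to another lineage. Descendants of the starter may have lost the assayed gene while changing very little elsewhere. Selecting positives alone would miss them, however well the original culture amplifies.

First calibrate every assay with known positive and negative isolates at comparable DNA concentrations. Put the cycle threshold cutoff just above the early group of true positives, and leave later signals unassigned, since a false assignment could remove a descendant.

Retain colonies positive for the starter's lineage. Pass the rest through the other assays in order of local frequency, removing clear positives. Confirm that the leftovers are O. oeni and reserve sequencing places for them. Fill the remaining places with marker positives from different barrels. If places run short, sample both groups and report the rest as unresolved. Genome-wide distance to the starter decides identity.

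How often this particular marker is lost is unknown. To find out, search the reads of any qPCR-negative matches for the gene.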